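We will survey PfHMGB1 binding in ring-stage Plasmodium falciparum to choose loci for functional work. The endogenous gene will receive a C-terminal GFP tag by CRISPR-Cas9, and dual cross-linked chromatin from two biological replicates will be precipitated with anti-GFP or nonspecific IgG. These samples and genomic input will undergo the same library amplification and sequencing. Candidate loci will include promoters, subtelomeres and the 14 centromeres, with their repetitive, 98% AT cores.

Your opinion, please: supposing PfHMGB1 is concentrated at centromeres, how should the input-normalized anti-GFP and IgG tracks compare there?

My first concern is whether a 98% AT core will survive library preparation. Such fragments melt easily and amplify poorly, so I expect raw coverage to dip there. But the input and both precipitates undergo the same amplification, so that penalty should largely cancel in the ratio. To erase real enrichment, the loss would have to be several times worse in the anti-GFP library, or so complete that almost no reads remained. Differences in template amount could leave some residual bias, and the sparse IgG library may be noisy, but neither is likely to reverse a strong signal.

I also wonder whether the repeats will prevent mapping. Some short reads will be ambiguous, again in all three libraries. However, these centromeres are only about 2 to 3 kb long and are not identical copies of one satellite array. Paired reads should recover parts of them, and bound fragments extending into the more ordinary flanking sequence will also report occupancy. I would lose resolution within some cores, but probably not whole loci.

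So, if PfHMGB1 is concentrated at centromeres, I expect the input-normalized anti-GFP track to show clear peaks at most or all of the 14, while IgG stays near its background level, without comparable peaks. That should hold even where raw coverage is low. I would mask bins with almost no input reads, treating them as unmeasured, and judge enrichment across each core and its immediate flanks.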